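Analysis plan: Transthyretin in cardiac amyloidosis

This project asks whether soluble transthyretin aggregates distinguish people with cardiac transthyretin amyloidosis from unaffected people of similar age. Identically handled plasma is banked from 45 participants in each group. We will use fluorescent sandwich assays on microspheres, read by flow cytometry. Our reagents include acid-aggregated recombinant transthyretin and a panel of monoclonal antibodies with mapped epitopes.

The customary design puts one antibody on both sides of the sandwich and optimises it on recombinant aggregates, but normal transthyretin is a tetramer and also repeats the epitope. Abundant healthy protein could swamp the disease signal, and testing aggregates in buffer would never reveal this.

We will therefore capture through a site accessible in every conformation and detect through one exposed only on unfolding. This design comes from p53 assays and remains a hypothesis for transthyretin.

To test it, we will run both designs on twelve cases and twelve controls. Selection will rest on group separation, measured by ROC area, and on control fluorescence lying near the blank. A dimmer pair that meets both conditions will be preferred. If neither does, we will screen further detectors before using more plasma.

The other 33 participants per group will provide the performance estimate, which we will also calculate after total-protein normalisation. We will investigate outliers for anti-mouse interference. Unfolded monomers may contribute signal, so we will image captured material at super-resolution and compare its cluster sizes with denatured monomer.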